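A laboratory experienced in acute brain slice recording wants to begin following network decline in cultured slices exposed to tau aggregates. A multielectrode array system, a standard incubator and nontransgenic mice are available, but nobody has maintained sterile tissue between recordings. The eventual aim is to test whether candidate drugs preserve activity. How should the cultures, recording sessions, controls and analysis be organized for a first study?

Grow hippocampal slices on membrane inserts and establish sterile, stable recordings before adding tau.

- Cut 350 micron slices from P6 to P8 pups, feed three times weekly, and mature for two weeks.
- Record weekly for 15 minutes at 35°C after equilibration, inverting membrane pieces onto sterilized arrays under gas-permeable lids. If handling causes decline, use sister slices as terminal recordings or grow slices directly on arrays.
- After two baselines, pilot roughly 0.1 to 1 micromolar tau for four weeks against vehicle and monomer, checking endotoxin. Include NMDA as a damage control.
- Randomize within pups, using about six across three litters. Analyze baseline-normalized firing blind, with pup as the replicate, retaining electrodes that fall silent.

Wild-type slices may decline little, so confirm pathology histologically and keep AAV P301L tau as a fallback. Add drugs, with drug-only controls, once decline is reproducible.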